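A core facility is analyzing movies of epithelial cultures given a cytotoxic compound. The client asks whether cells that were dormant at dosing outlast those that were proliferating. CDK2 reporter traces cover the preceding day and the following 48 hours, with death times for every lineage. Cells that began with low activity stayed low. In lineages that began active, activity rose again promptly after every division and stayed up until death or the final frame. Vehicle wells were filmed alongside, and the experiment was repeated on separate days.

A hasty result could understate protection by counting cells that became quiescent after dosing as though they were still cycling. Whether that error is possible depends on what the initially active group contains, which we can work out from first principles.

Each active lineage takes one of two routes. With probability f it enters quiescence, and with probability 1 − f it continues cycling. Its overall chance of surviving is the sum over both routes:

S(active at dosing) = f × S(converting) + (1 − f) × S(persistent).

Now suppose converters survive as well as lineages that were dormant from the start. Substitute S(dormant) for S(converting), and subtract both sides from S(dormant):

S(dormant) − S(active at dosing) = (1 − f) × [S(dormant) − S(persistent)].

Thus, if half convert, half the advantage is hidden. Many stresses cause at least that much conversion, and one must then analyze dormant, converting and persistent lineages separately.

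The facility's traces supply f directly. No active lineage produced daughters that stayed low, and none lost activity without dividing. Therefore f is zero, the converting class is empty, and the first equation reduces to S(active at dosing) = S(persistent). The starting labels hold for the whole movie, so the standard two-group analysis is correct.

1. Assign each lineage to the dormant or active group by its activity at dosing.
2. Record when its last member dies, censoring lineages still alive at the final frame.
3. Plot the two Kaplan–Meier curves, and compare them with the vehicle curves and across repeat days.
4. Because division gives a lineage extra chances to survive, repeat the calculation with each cell's weight halved at division.
5. Report the survival difference and its uncertainty, noting that no conversion was seen.

A small difference can be read at face value, within its confidence interval. The answer applies to this compound and dose over two days.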